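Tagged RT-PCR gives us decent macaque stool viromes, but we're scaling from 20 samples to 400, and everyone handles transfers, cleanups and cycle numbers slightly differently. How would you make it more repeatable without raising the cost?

I'd move to 96-well plates with one fixed protocol, keeping the chemistry that already works. That removes most individual judgment and usually lowers the cost.

1. Standardize the input, for example 100 mg of stool per ml of buffer, with the same number of thaws.
2. Make one master mix per step with 10% excess, use multichannels, and keep transfers above 2 µl. Fix the volume of RT product going into the PCR.
3. Fix the cycle number. Try 20, 25 and 30 cycles on eight varied samples and adopt the lowest that reliably gives enough product. Flag weak samples for repeating.
4. Use magnetic bead cleanups at agreed steps with one ratio, such as 0.8×, fresh 80% ethanol and timed drying. If you go straight from RT to PCR, leftover tagged primer may supply the second tag, so a cleanup there could change yields and profiles. This may not hold in every lab, so compare split samples before adding or dropping one.
5. Normalize products with a plate fluorescence assay before library prep.
6. Include an extraction blank and an aliquot of one pooled stool reference on every plate. Freeze enough for the whole study now.
7. Randomize study groups across plates and operators, and record reagent lots.

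Before starting, have everyone run the same six samples from a one-page checklist, then compare viral read fractions and profiles. If operators still differ, give each person one stage for the whole study.

Plates make cross-contamination easier, so spin before unsealing, use unique dual indexes, and keep amplified material away from setup. If you need savings, validate half-volume library reactions during the same pilot.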